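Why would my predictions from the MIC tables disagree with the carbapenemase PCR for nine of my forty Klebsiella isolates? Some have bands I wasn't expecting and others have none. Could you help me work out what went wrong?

My best bet is that the predictions account for much of this, because MICs only loosely indicate which gene is present. I can't tell for certain without the MICs, PCR targets and control results, but the two kinds of mismatch have different explanations.

Resistant isolates without bands most often have an ESBL or AmpC plus porin loss, typically hitting ertapenem hardest. Otherwise, the extraction failed or the gene is outside your panel. Unexpected bands of the right size are often real, since OXA-48-like enzymes can leave meropenem MICs low and isolates can carry two carbapenemases. Ceftazidime-avibactam susceptibility doesn't exclude NDM or VIM either, even by microdilution: the gene may be broken, or a working enzyme may be short of zinc in the medium. Faint or wrong-sized bands suggest nonspecific priming, while a band in the water control means contamination and calls for fresh reagents.

First check your labels and lane order, since a mix-up produces errors in both directions. Recheck the predictions using the EUCAST meropenem screening cutoff (above 0.125 mg/L), as clinical breakpoints miss weak producers. Then restreak the nine and, from the same pure culture, repeat the MIC, run a modified carbapenem inactivation test (mCIM), and do singleplex PCRs with positive, water and 16S controls. If an NDM or VIM carrier tests susceptible to ceftazidime-avibactam, flag that result as unreliable and add the EDTA version (eCIM) to check enzyme activity before blaming zinc. A coexisting serine carbapenemase can mask the EDTA effect.

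If 16S fails, re-extract or dilute the template 1:10. Resistance with negative mCIM and PCR supports porin loss, whereas a positive mCIM without a band calls for a wider panel. Sequence any persistent band from an mCIM-negative isolate, covering the whole gene to catch truncations, and save genome sequencing for whatever remains unexplained.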